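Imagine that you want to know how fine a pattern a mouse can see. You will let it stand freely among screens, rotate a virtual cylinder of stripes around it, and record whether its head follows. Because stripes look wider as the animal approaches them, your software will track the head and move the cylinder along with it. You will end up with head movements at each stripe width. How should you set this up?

Slow the cylinder's recentering with a low-pass filter, and use just enough slowing to keep mouse and display from driving each other.

Your instinct will be to follow the head immediately, since that gives the best geometry. However, a mouse appears agitated when the cylinder shifts too quickly. Sometimes it jerks, the cylinder goes with it, and it jerks again. Your apparatus is now disturbing what you came to score, although we can't say that the acuity estimate changes. Most likely the shift is startling, perhaps like an approaching object. It could also be that jumps from tracking mistakes do the damage.

So take the average of the last several head positions, and put the center there. Leave the rotation of the stripes out of that average, and likewise the head angles you score. Now bring in live mice, because a video will behave identically whatever you show it. Record where the head and center are, and look for jerks that both follow a shift and cause the next. Stretch the window a little at a time until those chains are gone. Twenty frames can serve, but cameras run at different rates, so let the animals decide.

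What do you pay? Divide the head's distance from the center by the distance to the screen. Twelve millimeters over 240 means a spatial frequency error of up to about five percent.

Is success guaranteed? No. The filter does stop the loop, with normal acuity values, on one four-monitor system using young male C57BL/6J mice. Other rigs and strains remain open questions, and better tracking might serve equally well. On yours, interleave repeated one-minute filtered, unfiltered and fixed-center trials, and count startles and loops from video. That reveals whether filtering helps, though not the cause.

Build the filter in, pick the shortest window that ends the loops, and give every group that same window.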